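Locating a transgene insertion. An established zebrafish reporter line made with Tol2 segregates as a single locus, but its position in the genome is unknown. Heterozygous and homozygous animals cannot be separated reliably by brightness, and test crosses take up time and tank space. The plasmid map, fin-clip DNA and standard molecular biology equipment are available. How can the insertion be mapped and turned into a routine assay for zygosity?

Use inverse PCR to recover a junction, then design a three-primer genotyping assay.

Digest 0.5 to 1 µg of carrier DNA in separate reactions with two or three frequent cutters, such as AluI, HaeIII or MboI. Check the map so that each leaves your primer sites attached to the Tol2 end. Inactivate or remove the enzyme, then ligate overnight at 16°C at about 2 ng/µl to favour circles. Run nested PCR with outward-facing primers, including a wild-type control, and Sanger sequence the carrier-specific bands. Align the flanks to the zebrafish genome. Ideally recover both ends, which should share an 8 bp target duplication.

Place one genomic primer on each side and a third inside Tol2 facing outwards, aiming for products of around 300 and 500 bp. Wild types give only the genomic band, homozygotes only the junction band, and heterozygotes both. A 30 second extension with ordinary Taq prevents amplification across the insert.

Validate on about 24 incross embryos, expecting roughly 1:2:1, and confirm one adult homozygote by test cross. Sequence the primer sites in your stock first, because a polymorphism can make heterozygotes look homozygous.

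If inverse PCR fails, try linker-mediated PCR. For repetitive flanks, use nanopore sequencing. Meanwhile, qPCR or digital PCR against a single-copy gene can give zygosity without mapping.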